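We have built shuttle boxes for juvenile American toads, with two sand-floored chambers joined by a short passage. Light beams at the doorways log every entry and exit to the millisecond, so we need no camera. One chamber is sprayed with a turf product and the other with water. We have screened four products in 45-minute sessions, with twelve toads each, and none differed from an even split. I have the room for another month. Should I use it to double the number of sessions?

Use the month for longer sessions first. Your beams time each crossing precisely, but in 45 minutes a toad may never leave its starting chamber, and one that explores may not yet have settled. A product that is clearly avoided over a day can therefore look neutral. Doubling the sessions would narrow the confidence interval for those 45 minutes while leaving later avoidance unknown.

1. Run each toad for about 24 hours on its normal light cycle, keeping both floors equally moist. Make sure the beams are infrared so that the night stays dark. This change in duration matters most.

2. If logger memory is tight, store the occupied chamber every 15 minutes and keep the whole day. The mean will barely change, though marginal effects can lose significance.

3. Leave out time in the passage. For each toad, compute 100 × treated chamber time / (treated chamber time + clean chamber time).

4. Test these percentages against 50% with a Wilcoxon signed-rank test, and control the false discovery rate across the four products. Toads differ a great deal, so aim for more than 16 per product and pursue any trends.

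5. Check the logs for visits to both chambers. Graph occupancy by hour and cumulatively, and lengthen the run if the estimate is still moving. The support for a day-long test comes from one species on freshly sprayed sand, and time of day may contribute as well as elapsed time, so this check matters in your boxes.

6. If you later add video, divide distance traveled in each chamber by time spent there. More movement per hour on treated sand would fit reluctance to rest there, without independently proving it.

Meanwhile, describe all four screens as too brief to settle the question. Any avoidance you do find may be weaker on real soil and will not show that wild toads are protected.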